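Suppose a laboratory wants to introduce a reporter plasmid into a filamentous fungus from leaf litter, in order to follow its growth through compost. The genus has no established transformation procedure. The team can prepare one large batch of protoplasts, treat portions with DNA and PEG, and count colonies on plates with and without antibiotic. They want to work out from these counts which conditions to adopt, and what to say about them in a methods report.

Choose the buffer sugar by counting transformants. The reason follows from how a colony forms:

Transformants = protoplasts treated × fraction surviving treatment × fraction of survivors acquiring the marker × fraction of those regrowing under selection.

Plating untreated protoplasts reflects only regrowth, so it can favour a sugar that gives a poor overall product. *Ilyonectria vredehoekensis*, for example, regenerates best on sucrose but transforms far better in mannitol. Other fungi do well in sorbitol or sucrose, so this isolate needs its own comparison.

Dividing one batch holds cell quality constant. Prepare mannitol, sorbitol and sucrose buffers at equal molarity, because equal weights leave sucrose at about half strength. Use 40% PEG4000 made in each buffer, equal DNA and a no-DNA control. Plate every treatment on both mannitol and sucrose recovery media to separate the buffer's effect from the medium's.

The report can safely state which combination gave this isolate the most transformants. Claiming that the sugar protected membranes, or suits the whole genus, would overreach. If nothing works, check survival and vary the PEG concentration. Otherwise, adopt the combination with the highest verified count.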